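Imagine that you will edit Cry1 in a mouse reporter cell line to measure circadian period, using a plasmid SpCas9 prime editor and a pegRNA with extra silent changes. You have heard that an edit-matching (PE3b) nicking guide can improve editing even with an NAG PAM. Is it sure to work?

Can such a guide improve editing cleanly?

Yes. At one mouse cell line site at least, it modestly beats no nicking guide, with indels comfortably under 1%. An NGG-only search misses it.

Will it do so at Cry1?

That takes a test. Search both PAMs, then compare NAG, best NGG and non-targeting guides in triplicate, holding editor, pegRNA and total guide constant. Sequence alongside untreated cells.

Which should you keep?

Keep whichever edits most with tolerable indels, and omit the nicking guide if the non-targeting control wins.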